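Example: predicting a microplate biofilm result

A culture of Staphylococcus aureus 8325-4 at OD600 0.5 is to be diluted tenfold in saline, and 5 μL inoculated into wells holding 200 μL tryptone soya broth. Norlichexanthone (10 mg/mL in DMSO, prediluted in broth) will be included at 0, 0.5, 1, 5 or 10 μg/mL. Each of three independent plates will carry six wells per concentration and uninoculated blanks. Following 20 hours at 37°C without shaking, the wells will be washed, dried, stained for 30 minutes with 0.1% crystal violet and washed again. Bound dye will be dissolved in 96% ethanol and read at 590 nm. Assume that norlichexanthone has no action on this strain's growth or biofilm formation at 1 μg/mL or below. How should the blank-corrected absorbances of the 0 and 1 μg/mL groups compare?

With the compound assumed inactive at this dose, any difference would have to come from something accompanying it or from the readout. DMSO is the obvious candidate, since it can alter staphylococcal biofilm and your zero wells may contain none. Going from 10 mg/mL to 1 μg/mL is a 10,000-fold dilution, however, which leaves 0.01% DMSO, or about 20 nL per well. Effects on growth and biofilm generally need several tenths of a percent to a few percent. You are tens to hundreds of times below that, so a noticeable solvent effect is unlikely.

You might also ask whether the compound adds to the absorbance. Each well holds only about 0.2 μg, roughly 4 μM, and this xanthone absorbs mainly in the ultraviolet. After two rounds of washing, its contribution at 590 nm should be negligible beside that of the bound crystal violet.

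Both groups start with roughly 100,000 cells per well and need only around a dozen doublings to reach stationary phase, which fits comfortably within 20 hours. The saline inoculum dilutes the broth by about 2.5% in each, and nutrients and oxygen will become limiting on the same schedule, so both should lay down similar amounts of stainable material.

You should expect essentially the same blank-corrected absorbance at 0 and 1 μg/mL, with a ratio close to 1. Absolute values may shift between plates, and washing will add some scatter, but neither group should be consistently higher.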